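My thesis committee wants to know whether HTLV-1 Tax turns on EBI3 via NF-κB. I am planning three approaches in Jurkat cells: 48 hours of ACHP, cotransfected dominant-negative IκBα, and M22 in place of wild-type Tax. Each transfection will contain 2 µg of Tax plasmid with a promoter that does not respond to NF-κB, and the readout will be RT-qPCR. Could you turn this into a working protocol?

The most valuable addition is a Tax immunoblot. Your three approaches look independent, yet each reduces Tax protein in transfected Jurkat cells, even with a promoter like yours and little change in Tax mRNA. Active NF-κB makes Tax last longer, although faster breakdown may not account for the whole loss. EBI3 could thus fall in every arm for want of Tax. Other groups' results are not uniform, so let your own blot decide how far to go.

First, pair ACHP with vehicle, dominant-negative IκBα with its empty vector, and M22 with wild type. Include Tax-free cells as the baseline for induction, and run the set independently three times.

Second, confirm that the cells remain viable and that an NF-κB reporter is suppressed in each test arm.

Third, take lysate and RNA from each culture at the same time. Use a lysate dilution series to find the blot's linear range, and normalize Tax to a loading control. Any arm with plainly visible, unaltered Tax can be interpreted as you intended.

Fourth, for arms where Tax is repeatedly lower, build a reference curve. This is a reasoned suggestion without a track record. Alongside those arms, give uninhibited cells 2, 1, 0.5, 0.25 and 0.125 µg of wild-type plasmid, with filler vector keeping total DNA fixed. Plot EBI3 induction against the Tax signal you measure.

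Fifth, check by intracellular staining that the samples you compare contain similar shares of Tax-expressing cells.

Finally, read each arm against the curve at its own Tax level. Landing on it means that reduced Tax could be enough to explain the result. Landing well below favors an extra role for NF-κB, with stress, drug side effects and other M22 defects still possible. If that much Tax scarcely induces EBI3 anyway, tell your committee that the decrease could reflect less signaling, less Tax or both.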